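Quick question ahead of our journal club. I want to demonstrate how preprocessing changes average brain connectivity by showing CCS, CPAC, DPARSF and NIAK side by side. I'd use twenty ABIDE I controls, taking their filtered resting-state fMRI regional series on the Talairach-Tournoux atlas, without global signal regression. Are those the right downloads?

Use the unfiltered downloads for all four. In this release, NIAK's "filtered" series equal its unfiltered ones and aren't band-passed, while the other three are filtered, so your slide would confound pipeline with filtering.

For a few subjects, subtract the variants, and NIAK's maximum absolute difference will be zero. Then plot spectra using each site's repetition time. Both NIAK versions lack the filter's sharp drop above 0.1 Hz.

Matching still leaves NIAK's connectivity much weaker, for a reason yet to be identified. Show the unfiltered comparison and point out that remaining gap.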